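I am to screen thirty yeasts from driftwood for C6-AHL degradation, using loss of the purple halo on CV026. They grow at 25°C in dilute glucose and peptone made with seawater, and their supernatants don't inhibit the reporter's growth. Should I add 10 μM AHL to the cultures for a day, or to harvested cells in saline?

Killing the reporter is the obvious fear, but these supernatants let it grow. What bothers me more is that success means a signal vanishing, after a day in a complicated liquid. Such a test credits the organism with anything the liquid does unaided. If this broth removes the halo, I will list thirty degraders whether or not I have any.

Seawater-based R2A and casamino acids media can do exactly that to 10 μM C6-AHL without cells. Nobody has established why, so I can't count on buffering. My recipe is different, which makes this only a suspicion. A full day's incubation of AHL in sterile broth, followed by plating, will settle it.

Unless that gives a strong halo, I'll take the second route. I'll grow the yeasts in their broth, pellet 0.5 mL, wash once, and resuspend in 0.5 mL of phosphate-buffered saline (PBS) with 10 μM AHL. I'll score a faded halo only if the final pH is below 7.5 and AHL incubated in PBS alone still gives clear purple.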